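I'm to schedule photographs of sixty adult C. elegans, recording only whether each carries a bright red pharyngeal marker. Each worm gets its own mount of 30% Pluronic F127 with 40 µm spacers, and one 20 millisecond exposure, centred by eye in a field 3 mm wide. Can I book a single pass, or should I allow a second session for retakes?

Bleaching is the obvious worry, but one brief exposure of a bright marker disposes of it. More interesting is the reliance on a nominal gap, since slight differences in clearance can change movement greatly. Fruit flies take different paths when their ceiling drops just a millimetre, despite still having room to walk.

My adults could creep about 24 µm in five seconds, against 1–2 µm if flattened to roughly half their width with 30 µm spacers. That would spoil a fine stack. Here it amounts to about 0.1 µm per exposure, and a red pharynx stays red wherever it goes. Reported motion varies among labs, and I can check ours while centring, but even tenfold more wouldn't change a score. I'll keep the mount and book one pass.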